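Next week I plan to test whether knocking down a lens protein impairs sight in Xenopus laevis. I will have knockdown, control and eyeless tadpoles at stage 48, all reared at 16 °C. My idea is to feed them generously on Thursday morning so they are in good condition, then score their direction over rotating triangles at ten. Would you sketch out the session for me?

Take the food away from all three groups at ten on Wednesday, and save Thursday's meal until testing is over. Satiated tadpoles often swim too little in this assay for you to score their direction. The evidence is practical experience, and 24 hours is a duration that works rather than a proven optimum.

On Thursday, place three to five tadpoles in each 15 cm dish of 0.1× Marc's Modified Ringer's solution. Set the dishes on the monitor, with triangle clusters moving around their outer part at 18 degrees per second. At 15 minutes, mark each animal clockwise, counterclockwise or other, the last covering those that are still, colliding or crossing the center. Reverse the motion, wait 15 minutes, mark them again, and average the two fractions going with the pattern.

Expect around 80% of sighted tadpoles to follow, and around 40% of blind ones to head that way regardless. Don't call a still animal blind. Judge the knockdowns by where they fall between your equally fasted control and eyeless groups.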